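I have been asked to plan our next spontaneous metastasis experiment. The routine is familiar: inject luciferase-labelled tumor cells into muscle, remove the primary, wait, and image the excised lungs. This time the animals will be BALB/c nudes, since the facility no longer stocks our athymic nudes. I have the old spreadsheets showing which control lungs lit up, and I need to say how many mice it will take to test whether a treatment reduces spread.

The fraction of lungs that light up is the incidence of metastasis multiplied by the sensitivity of detection, and sensitivity depends on lesion size. A new host can make lesions smaller without evidently changing how many mice have them. With Ewing sarcoma cells that image well in athymic nudes, BALB/c nudes may give almost no signal while 50–60% of controls carry micrometastases. Discounting my spreadsheet figure would not cover that, and extra mice would just supply extra dark lungs.

So histology has to be my primary endpoint from the start. If imaging turns out to be essential, I must source the old strain.

The evidence for this is narrow, resting on one cell line, and results elsewhere are mixed. I will check it in about ten untreated mice, ideally beside some athymic nudes, resecting all primaries at 0.8–1 cm³. A longer wait for surgery would warn me of smaller metastases, although slow growth is only a plausible explanation. I cannot count on longer follow-up to bring the signal back.

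I will image each lung and then fix it, however normal it looks. From evenly spaced hematoxylin and eosin sections, I will record incidence, number of foci and lesion size separately, settling doubtful foci with a human tumor marker.

Both readouts then need checking. Imaging sensitivity is the share of histology-positive lungs that were luminescent. For the histology, I will cut further levels from negative lungs and sample more densely if new foci turn up.

Finally, I will take histological incidences a for controls and b for treated mice, with mean m. For 80% power at two-sided 5% significance, each arm needs:

n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)².

Detecting 60% against 30% takes about 42 evaluable mice per arm. That is my provisional answer until the pilot slides are read.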